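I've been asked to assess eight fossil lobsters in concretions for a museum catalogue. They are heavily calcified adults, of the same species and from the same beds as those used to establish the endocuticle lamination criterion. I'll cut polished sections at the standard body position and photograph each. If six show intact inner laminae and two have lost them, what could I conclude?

I would be relying on somebody else's diagnostic rule, and such rules make unfamiliar material seem to behave like their source. This one misleads in thin-shelled prawns, whose moults can keep their fine laminae and pass for carcasses, possibly because less cuticle is resorbed.

But that bias requires a gap between the animals behind the rule and the animals in front of me. Is there one? The species, heavy calcification and beds all match, and I am sampling the usual position. I'd be using the criterion on its home ground.

It rests on a small sample, so it earns the customary "probable" and no more. I'll section as planned and, given that result, enter six probable carcasses and two probable moults, stating lamination as the basis.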